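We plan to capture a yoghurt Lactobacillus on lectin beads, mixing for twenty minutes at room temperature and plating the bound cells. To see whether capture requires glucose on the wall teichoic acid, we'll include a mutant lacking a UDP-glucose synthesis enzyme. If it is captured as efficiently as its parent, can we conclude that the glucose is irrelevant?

**Best answer:** Your comparison treats a cut in supply as removal of the product. When something is abundant and little is needed, a remnant can do most of the job. An overexpressed adrenaline receptor with an "uncoupling" mutation still signals substantially, probably because the cell amplifies what survives.

Here, a sprinkling of glucose might hold a cell on a bead, making a required sugar look irrelevant.

That is only a suspicion for your organism, but supply and transferase deletions can differ sharply. In E. coli, colicin N releases potassium almost normally from the supply mutant ΔgalU and not at all from the transferase mutant ΔwaaG, although both look partly sensitive by growth. Delete your glucosyltransferase, test both mutants on the same beads, and measure their wall glucose before concluding anything.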